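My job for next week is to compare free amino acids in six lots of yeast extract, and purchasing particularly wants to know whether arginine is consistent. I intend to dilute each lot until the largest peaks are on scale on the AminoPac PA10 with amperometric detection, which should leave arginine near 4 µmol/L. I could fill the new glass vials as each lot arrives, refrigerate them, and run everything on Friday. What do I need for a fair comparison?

A quick comparison could report a difference between lots that is really a difference in vial age. Unwashed glass gives its own peak on top of arginine, and it builds during storage. For 1.5 mL vials I should allow for something like 0.6 µmol/L straight away and 2.4 after a week at 4 °C. Against 4 µmol/L, that could make Monday's lot look distinctly richer than Friday's. Subtracting a fresh blank would miss the growth.

So I'll put the dilutions, standards and blanks in polypropylene. Water stored in it shows just a small negative signal there, which holds steady.

I can't assume our glass behaves like the one supplier's that is known to do this. I'll fill both vial types with pure water on Monday, add fresh pairs on Friday, and inject them with a low arginine standard. That will tell me whether our glass is usable next time. For this job, I'm ordering polypropylene today and will send purchasing only the values measured in it.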